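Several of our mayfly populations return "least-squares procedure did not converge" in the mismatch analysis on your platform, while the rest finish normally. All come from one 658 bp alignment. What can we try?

Most likely, those populations have mismatch distributions that the sudden expansion model cannot fit. Since the others finish, the alignment as a whole is probably fine. The quickest check is to plot the observed distribution for each failing population and note its sample size and haplotype count.

If nearly all pairs differ at zero or one site, or you have fewer than about 15 individuals, there is probably too little information. Add specimens, or pool neighbouring populations where ΦST is near zero. More bootstrap replicates will not help.

If there are separate peaks, build a haplotype network or neighbour-joining tree. Cryptic lineages are common in mayflies, so check groups more than 2 to 3% apart (roughly 13 to 20 differences) against BOLD or GenBank, and analyse distinct lineages separately. A ragged distribution within one lineage may simply reflect a stable population.

If a few sequences cause the large distances, inspect their traces and translations for poor ends, frameshifts or stop codons. Correct or remove faulty reads, trim to a shared region and rerun.

For any that still fail, try the spatial expansion model, or report the non-convergence without a tau and give Tajima's D and Fu's Fs instead. The spatial model allows only one nonzero peak and can pass its fit test while ignoring a second, so overlay the fitted and observed curves before using its tau. A Bayesian skyline plot in BEAST is a good alternative where there is enough variation.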